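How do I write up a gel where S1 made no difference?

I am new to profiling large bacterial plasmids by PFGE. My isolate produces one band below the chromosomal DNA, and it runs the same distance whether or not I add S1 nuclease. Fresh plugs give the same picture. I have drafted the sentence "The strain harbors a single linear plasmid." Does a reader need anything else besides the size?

Neither "single" nor "linear" is established yet. Imagine that your strain also has a circle about as long as the plasmid you see. Untreated, it may never leave the well. Opened by S1, it runs onto the existing band. Repeating the gel would reproduce that picture every time.

For now, say that there is at least one plasmid of that size, possibly linear, and that another could be co-migrating.

To earn "single," get a genome sequence and chase down the leftover contigs, checking possible circles with outward-facing primers and junction sequencing. Most importantly, do a Southern with probes that each recognize just one replicon, and don't trim off the wells. If one probe hits the band in both lanes while another switches from well to band after S1, you have two plasmids. Give an exact number only when the validated assembly matches the gel.

To earn "linear," use an enzyme that cuts once, nowhere near the predicted ends. You should get two shorter fragments, although your probe might show only one. A full-length fragment points to a circle, and some circles do band without S1.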